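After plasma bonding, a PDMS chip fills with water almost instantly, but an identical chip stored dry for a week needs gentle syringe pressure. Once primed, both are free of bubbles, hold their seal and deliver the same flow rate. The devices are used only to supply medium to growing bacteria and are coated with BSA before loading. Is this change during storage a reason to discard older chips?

No, keep them. This is normal hydrophobic recovery. Plasma makes PDMS temporarily wettable, and over hours to days mobile polymer chains return to the surface, so water no longer wicks in by itself. The bond is unaffected, and once a channel is full, its flow resistance depends on geometry, as your matching flow rates show. BSA adsorbs well to hydrophobic PDMS, so your usual coating should still work.

Carry on priming with gentle pressure. If a chip ever traps air, close the outlet and hold slight pressure for several minutes to push the air into the PDMS, or flush with 70% ethanol and rinse thoroughly before adding BSA. Store chips covered, with tape over the ports, and discard them only for leaks, blockages or contamination.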